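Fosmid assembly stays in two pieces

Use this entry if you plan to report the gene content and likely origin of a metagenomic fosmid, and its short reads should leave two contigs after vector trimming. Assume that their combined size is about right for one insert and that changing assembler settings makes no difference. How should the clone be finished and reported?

A quick scaffold across the gap could link genes that were never neighbours and assign them to the wrong organism. Two such contigs can be two inserts on one circle, separated by two full vector backbones, even at a total just above 30 kb. This occurs in pEPIFOS-5 with cow rumen DNA, at an unknown frequency, and other libraries should get the same checks. Unjoined contigs alone do not prove it.

1. Record the linkage as unknown for now. Gene order inside each well-supported contig remains usable.

2. Sequence the fosmid with long reads, for example on a MinION, and assemble the whole circle without trimming vector. This step matters most. Search for reads that go from one insert through a complete backbone and on into the other.

3. Confirm the assembly with a restriction enzyme that cuts the inserts and has no site in the vector. Compare the bands with those predicted. Avoid vector cutters, which can give the same fragments for a double circle and two separate fosmids.

4. While awaiting long reads, use short-read data from a restreaked colony, before vector removal, to count contig ends that adjoin vector. Include a known single-insert control, which should show two.

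5. If all four ends adjoin vector, treat the contigs as unlinked. Leave the choice between one double circle and two fosmids to steps 2 and 3, because the count cannot make it.

6. If only one end of each contig adjoins vector and all four are well covered, an interrupted single insert is likely. Amplify across the gap and sequence the product to confirm it.

7. Report according to the structure. Merge contigs that reads or the PCR sequence join without vector. For those separated by vector, give independent annotations and taxonomy, and subclone to find which carries any phenotype.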